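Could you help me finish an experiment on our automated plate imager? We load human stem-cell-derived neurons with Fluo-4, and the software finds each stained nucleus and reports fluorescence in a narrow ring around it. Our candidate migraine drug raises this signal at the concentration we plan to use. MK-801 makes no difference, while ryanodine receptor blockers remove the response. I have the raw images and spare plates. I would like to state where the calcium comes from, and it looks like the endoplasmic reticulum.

Your rings sample only cell bodies, which are rich in ryanodine-sensitive stores. NMDA receptors concentrate on dendrites, so the drug could drive substantial influx and still give you both inhibitor results. The most useful changes are to measure outside the rings and to assay entry directly.

1. Lay out vehicle and several drug concentrations, each with no blocker, MK-801, store blockade, and both. Somata may become sensitive to MK-801 only at higher drug concentrations.

2. Begin with 0.5 µM MK-801 and verify that it blocks a glutamate response. For stores, try 200 µM ryanodine with 2.5 µM bastadin 12, since ryanodine alone fails against some releasers.

3. Set the autofocus so that processes are sharp. Apply fixed rules to baseline images to segment somata, neurites, and all cellular area. Export these separately, because bright somata dominate averages, and check that each detects added NMDA.

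4. Subtract background and calculate (F − F₀)/F₀, where F₀ is that mask's baseline. Read it near one and five minutes, as block can be clearer on the plateau.

5. On a sister plate, add ⁴⁵Ca with the drug for ten minutes under the same conditions. Wash in ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count. Whole-well fluorescence is too insensitive and prone to drift to replace this.

6. Within each assay, calculate fractional block as 1 − (drug with blocker − blocker alone)/(drug − vehicle), because blockers shift basal uptake themselves. Do not merge uptake and fluorescence into source percentages.

If MK-801 blocks the evoked uptake, NMDA receptors are involved, possibly indirectly. If that uptake survives store blockade, it probably does not require release. The dendritic explanation is an inference from limited evidence, which your neurite masks will test. For now, write that the somatic rise depends on stores and that NMDA receptor involvement elsewhere is unresolved.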